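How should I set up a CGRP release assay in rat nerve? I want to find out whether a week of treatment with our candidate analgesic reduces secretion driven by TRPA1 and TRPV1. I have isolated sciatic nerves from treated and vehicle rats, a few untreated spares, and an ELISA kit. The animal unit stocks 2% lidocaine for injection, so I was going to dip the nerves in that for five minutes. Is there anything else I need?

**Best answer:** Bring the lidocaine down to 10 mM, then check on your spares that the response depends on the channels. Your bottle holds about 74 mM.

In mouse sciatic nerve, 10 mM release almost vanishes without either channel. By 30 mM, normal release has dropped and a channel-independent component, partly driven by stored calcium, has emerged. Even complete channel loss becomes invisible, so an effective drug could look useless. Rat tissue needs its own calibration, so treat 10 mM as a starting point.

Make it from anhydrous lidocaine hydrochloride, 2.71 mg/mL, in carbogen-gassed synthetic interstitial fluid at pH 7.4. Working at 32°C, wash for 30 minutes, then collect five-minute fractions: two baselines, one stimulus and one recovery. Evoked CGRP is the stimulus fraction minus the second baseline.

Test separate spares with 1.5 mM calcium and without calcium. Persistent release without it suggests a route other than influx. Loss of release is encouraging, and suppression by channel blockers would strengthen the case. Choose your concentration by that dependence, whatever the signal size, then stimulate each experimental nerve once and compare groups by Mann–Whitney test.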